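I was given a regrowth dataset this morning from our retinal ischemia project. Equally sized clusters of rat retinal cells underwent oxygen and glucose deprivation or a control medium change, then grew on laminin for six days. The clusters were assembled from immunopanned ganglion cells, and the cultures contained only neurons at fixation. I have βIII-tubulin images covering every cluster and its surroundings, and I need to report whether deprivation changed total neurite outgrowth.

Can I use labeled area here? It misleads with explants from ischemic retina, where extra Müller cells and astrocytes crawl outward and some stain for βIII-tubulin. That situation calls for GFAP co-staining and counting GFAP-negative axons at a fixed distance. These cultures contain only purified neurons, however, so there are no glia to contribute signal.

I will measure tubulin-positive neurite area outside each cluster as usual, with coded filenames and one thresholding rule. Then I will average the clusters for each condition within each independent preparation and compare deprived cultures with their controls.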